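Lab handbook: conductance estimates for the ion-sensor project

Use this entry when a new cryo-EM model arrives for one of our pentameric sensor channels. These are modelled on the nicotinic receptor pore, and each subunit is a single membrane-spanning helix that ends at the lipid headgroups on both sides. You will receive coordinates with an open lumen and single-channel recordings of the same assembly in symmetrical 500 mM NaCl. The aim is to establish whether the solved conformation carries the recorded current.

Use the standard calculation, with the backbone restrained to the solved coordinates. Complete ligand-gated receptors can need a microsecond of unrestrained relaxation first, because a compact extracellular domain may choke the lateral entry routes and make inward current falsely low. Our helices end at the headgroups, leaving both mouths exposed to bulk solution. There is no such domain to relax, so that stage is unnecessary.

1. Embed the pentamer in the lipid used for recording, and add 500 mM NaCl. Conductance depends on salt concentration, so the conditions must match.
2. Apply backbone restraints of 5 kcal/mol/Å² and retain them throughout. They preserve the conformation under test and prevent collapse or distortion in the field.
3. Equilibrate until the box dimensions and the number of waters in the lumen settle. Incomplete wetting would lower the current for reasons unrelated to the channel's shape.
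4. Set up 0, ±100 and ±250 mV with E = V/Lz. Take Lz as the height of the entire periodic box, because that length determines the applied voltage.
5. Collect three or more 150 ns trajectories for every voltage, starting from different velocities. Independent repeats reveal the uncertainty. Lengthen runs with few permeation events, since small counts give unreliable currents.
6. Divide the net charge carried across the membrane by elapsed time. Include sodium and chloride, because the amplifier records their combined current. Check that the 0 mV runs average to zero within error, which helps expose counting mistakes.
7. Obtain separate inward and outward slopes, and report them with their ratio beside the measured values. A single fit could conceal disagreement in one direction.

Agreement supports the solved conformation as the conducting state, within the accuracy of the force field. For a substantial mismatch, review side-chain charges, ion parameters and event counts before questioning the state assignment.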